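On the skin of a Hydra, tiny actin cups form and vanish within about two minutes, gulping fluid as they close. Gadolinium makes the cups far more numerous, yet dye-filled vesicles do not detectably increase. Perhaps the cups abort, or perhaps the dye fails to light up.

The difficulty reaches well beyond pond animals. Counting things that have begun tends to overstate how many will be completed, because the count is blind to whatever happens next.

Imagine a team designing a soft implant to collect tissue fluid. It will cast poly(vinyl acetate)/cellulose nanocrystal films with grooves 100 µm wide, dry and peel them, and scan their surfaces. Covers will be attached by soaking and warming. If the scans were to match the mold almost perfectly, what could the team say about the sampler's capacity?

An open groove, like an open cup, holds nothing until it has been successfully enclosed. The scans would demonstrate accurate casting, but a capacity calculated from them would be too generous, and scanty samples might be blamed on the tissue.

Here the loss is real, and cannot be put down to detection. Such channels keep roughly a quarter to a half of their depth after soaking and thermal bonding. The team should press each dried film on its mold for an hour at 90 °C, then measure capacity from sealed cross-sections. It should also narrow the channels to 50 µm, a width that has stayed open in limited animal use, because at 100 µm even pressed ones collapse in the body.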